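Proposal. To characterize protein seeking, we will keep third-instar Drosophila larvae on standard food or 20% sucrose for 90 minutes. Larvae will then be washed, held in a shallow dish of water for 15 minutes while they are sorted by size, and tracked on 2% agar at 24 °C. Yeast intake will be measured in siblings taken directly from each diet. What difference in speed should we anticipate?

Review. The two assays receive animals with different histories, because only one includes a waiting period. A holding step is neutral only if it supplies nothing that the animals need. When the treatment has caused an unintended deficit, routine handling may repair it and remove the behavior that depended on it.

In this protocol the unintended deficit is probably water, drawn out by the concentrated sucrose, and the sorting dish gives it back. Larvae drink roughly double the normal amount after this diet, and 15 minutes on water is enough to return their locomotion to about fed levels, although they remain without protein.

I would therefore expect little or no difference in speed, alongside a clear increase in yeast intake. The authors might conclude that the diet has no effect on movement. Had they sorted faster, they would see rapid crawling and might attribute it to protein hunger, which the yeast result would not justify.

Please make the time in water a deliberate variable. Sort the larvae before treatment, and use one brief, standard rinse. Then compare fed larvae, larvae left on sucrose until testing, and larvae given 15 minutes on water after sucrose. Measure crawling, drinking and yeast intake in all three groups, so that each has its own test of recovery. Attribute what water reverses to probable thirst, and consider a nutritional cause for what persists.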